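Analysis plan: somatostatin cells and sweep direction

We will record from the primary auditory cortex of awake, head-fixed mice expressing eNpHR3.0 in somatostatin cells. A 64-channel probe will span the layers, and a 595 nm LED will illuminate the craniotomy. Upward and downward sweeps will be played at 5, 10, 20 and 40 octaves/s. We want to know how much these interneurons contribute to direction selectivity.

Interpretation depends on the cortex surviving calibration unchanged. Strong suppression can abolish sound responses and leave activity irreversibly bursty. A full power series could therefore compromise both interleaved conditions and hide a real contribution.

We will first record spontaneous and evoked activity without any illumination. Brief pulses in silence will then start dim and stop at the first intensity that clearly raises firing. That setting will remain fixed for the animal. Because brightness does not measure silencing, acceptance will require 100 × (on − off)/off to fall within 25–100% for spontaneous population firing.

On interleaved trials, light will run from 500 ms before the sweep until 300 ms after it. We will subtract each condition's own 200 ms presound baseline, zero negative responses, and compare |U − D|/(U + D), where U and D are upward and downward responses.

The risk is unquantified and bright-light results vary among labs, so we will compare light-off rates, burstiness and responses before calibration, after it and at the session's end. Null results accompanied by persistent shifts will be reported as unresolved.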